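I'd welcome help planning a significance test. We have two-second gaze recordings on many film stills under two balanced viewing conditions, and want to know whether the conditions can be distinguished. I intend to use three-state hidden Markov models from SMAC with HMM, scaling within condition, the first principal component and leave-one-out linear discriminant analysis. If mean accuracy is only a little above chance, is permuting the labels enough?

No, because permutation leaves the fitted models untouched. In exactly this setup, another random seed gives other fits, moves mean accuracy by a few percentage points and changes whether a weak effect passes the test. Averaging over many stills doesn't prevent it.

Begin by pooling the conditions for scaling and learning that scaling, the component and the classifier inside each training fold. This removes label leakage, although it is an open question how large the swings are afterwards.

Spend most of your effort on refitting. Commit to 10 seeds, rebuild every model with each, and cross-validate using the true labels and an identical set of 2,000 permutations suited to your design. Should permuted accuracy sit well above 50%, review preprocessing, cut features and repeat.

With matching verdicts and little spread relative to your lead over chance, report the ten runs and carry on. Failing that, look at stills far below chance and publish each run's mean accuracy, permuted accuracy and p value. If only some runs are significant, say that the result is fragile.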